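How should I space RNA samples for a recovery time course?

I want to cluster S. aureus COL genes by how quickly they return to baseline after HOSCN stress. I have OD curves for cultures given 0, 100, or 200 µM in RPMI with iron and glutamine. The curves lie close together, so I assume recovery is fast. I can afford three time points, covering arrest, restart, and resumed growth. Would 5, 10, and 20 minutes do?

Your curves have not shown an arrest, so they cannot tell you when recovery happens. The likeliest fix is to move to LB.

COL shows little delay in supplemented RPMI even at 250 µM. In LB, it pauses for about one hour at 135 µM and two at 250 µM before regaining its usual rate. This surprises people, because RPMI has little reduced thiol to consume HOSCN. Still, you would probably need at least double the dose there, which a dilute enzymatic stock may not allow.

Here is how to get your time points.

1. Prepare HOSCN with lactoperoxidase just before use, and remove the enzyme by filtration. Assay it by 2-nitro-5-thiobenzoate bleaching, using M = ΔA412 × dilution factor / (2 × 14,150) for a 1 cm path.
2. Bring three independent LB cultures to OD540 0.5 and divide them. Keep that density for the final experiment, as the cells themselves remove HOSCN.
3. Dose once with 0, 95, 135, 175, or 250 µM, making up volume differences with buffer.
4. Record OD for about four hours, and select a dose with a distinct plateau and full recovery. Around 175 µM should suit.
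5. Place your arrest sample at 30 minutes, your restart sample where your own curve turns upward, and your last sample once the normal growth rate returns.
6. Compare viable counts during arrest with pretreatment counts. If they fall, lower the dose, or your clusters will describe the outgrowth of survivors.
7. Check merA in the arrest sample before sequencing. Expect about 30-fold induction by Northern blot, equivalent to around 100-fold by RNA-seq.

The medium difference has no established cause and rests on limited data from one strain. You can check it by giving both media your top dose from a single batch, suspecting the stock if neither responds. Your RPMI cells may still be changing transcription, but you cannot label those changes as recovery from arrest.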